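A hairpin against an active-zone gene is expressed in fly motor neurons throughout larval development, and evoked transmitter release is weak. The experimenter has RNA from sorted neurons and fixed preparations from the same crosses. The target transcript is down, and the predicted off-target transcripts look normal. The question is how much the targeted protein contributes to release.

Release depends on several proteins working together. During days of knockdown, the neuron can change its expression of any of them, so the recording reflects target loss plus whatever else changed. Off-target prediction searches only for sequence matches and cannot detect regulatory coupling. That coupling can be strong: with Rbp RNAi, expect about half of unc-13 mRNA to go, and nearly as much Unc-13A protein as with direct knockdown.

It follows that functional partners must be primary readouts.

1. List every close partner whose loss could mimic the phenotype. For Rbp, measure unc-13 first, then cac, Rim and perhaps stj, alongside the target. For firing or behavior, add Shaker, Shab, Hk, qvr and SKIP, with eag or para to detect a general decline.

2. Isolate the hairpin's effect by matching driver, transgenes and insertion site, preferably with a non-targeting hairpin. Check both reporter and Dicer-2 transcripts. Run the panel on a direct partner knockdown to gauge scale and reciprocity.

3. Each PCR cycle multiplies product by E, so relative starting abundance is Q = E^(control Ct − knockdown Ct). Cancel input differences by dividing by the geometric mean of Q for stable references, such as αTub84B and EF1α.

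4. Use biological variation to choose enough replicates to resolve a 30–50% decrease. Partial mRNA loss can accompany severe release defects, so avoid rigid cutoffs. A partner is preserved only if its confidence interval excludes meaningful loss.

5. Because release depends on protein, check decreases by summing partner immunostaining within each Brp-marked active zone.

6. Report any partner loss as a combined perturbation. A non-overlapping hairpin or mutant distinguishes coupling from off-target silencing. Restoring or sparing the partner tests its contribution.

The evidence covers one neuron class, with single hairpins and no rescue, so the mechanism and each protein's share remain unproven.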